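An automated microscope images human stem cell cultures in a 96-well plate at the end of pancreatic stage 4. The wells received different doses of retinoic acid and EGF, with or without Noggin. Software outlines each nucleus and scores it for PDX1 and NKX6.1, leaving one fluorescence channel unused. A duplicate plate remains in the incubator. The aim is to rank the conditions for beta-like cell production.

A nucleus scores double-positive whether or not it also expresses intestinal genes. The count is therefore D = N + T, where N lacks CDX2 and T expresses it. Without BMP inhibition, T can be large and endocrine yield very poor while D looks excellent. Whole-well CDX2 cannot recover T, because it includes NKX6.1-negative nuclei. Hence, image CDX2 in the spare channel and shortlist wells with high D and low T/D. Since N need not be competent either (early LDN193189 can lower CDX2 without sustained Noggin's benefit), induce the duplicate plate and rank finally on C-peptide+/NKX6.1+ yield.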